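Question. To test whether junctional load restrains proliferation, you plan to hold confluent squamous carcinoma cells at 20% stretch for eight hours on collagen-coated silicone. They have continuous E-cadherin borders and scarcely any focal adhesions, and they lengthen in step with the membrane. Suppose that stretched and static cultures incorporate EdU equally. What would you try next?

Model answer. Poor strain transfer is unlikely, since the cells lengthen with their support. However, the treatment reaches more than its intended target. When one stimulus drives two pathways with opposite effects, both can respond strongly while the readout stays still.

Here the membrane pulls on matrix contacts as well as junctions. That can activate growth-promoting focal adhesion kinase (FAK), even where adhesions are barely visible, and probably offsets junctional inhibition. A real restraint could thus be dismissed. Laboratories disagree on this, so I would check whether stretch raises basal FAK phospho-Tyr925.

To expose the junctional effect, I would repeat the comparison with FAK inhibited in both stretched and static chambers, starting with 10 µM PF-573228 from two hours before stretch until fixation. Alongside vehicle and inhibitor alone, I would run control and α-catenin knockdowns, both with inhibitor. If masking is occurring, stretch should lower EdU incorporation under the inhibitor, and α-catenin knockdown should remove that fall.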